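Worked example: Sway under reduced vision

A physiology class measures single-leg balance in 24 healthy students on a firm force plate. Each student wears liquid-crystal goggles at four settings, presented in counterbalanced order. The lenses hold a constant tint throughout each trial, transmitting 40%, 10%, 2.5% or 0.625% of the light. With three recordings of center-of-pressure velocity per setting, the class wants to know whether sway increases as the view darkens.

Before treating goggle settings as a dose, ask what changes between them. Strobe goggles that lengthen the opaque interval while fixing the clear one block more vision and flicker more slowly at the same time, so their levels have no assured order. Here the tint is constant during a trial. The settings differ in light transmission alone, and an ordinary trend analysis is appropriate.

Average each student's three recordings at each setting. Because every step divides transmission by four, code the settings 0, 1, 2 and 3, which spaces them evenly on a logarithmic scale. Regress velocity on this code for each student. Then calculate the mean of the 24 slopes and its 95% confidence interval, using the mean plus or minus 2.07 standard errors.

Plot the setting means and residuals, as with any regression, to check that a straight line is a fair summary. Report the slope as the change in velocity per fourfold reduction in light. An interval wholly above zero supports the conclusion that darkening increases sway.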